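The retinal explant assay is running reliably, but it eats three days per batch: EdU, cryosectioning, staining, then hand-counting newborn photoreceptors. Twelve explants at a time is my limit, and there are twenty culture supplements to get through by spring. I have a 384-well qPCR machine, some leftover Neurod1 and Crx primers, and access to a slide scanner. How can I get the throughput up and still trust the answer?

I'd keep EdU as the readout and speed up the sectioning and counting. Existing photoreceptors express both Crx and Neurod1, so bulk qPCR can miss extra newborn cells or mistake better survival for neurogenesis.

Embed six to eight explants per block in an asymmetric grid, with a vehicle control in each, and stain all slides together for EdU, your photoreceptor marker and DAPI. Scan at 20x and count in QuPath, using StarDist or Cellpose for crowded nuclei. Check it against about ten explants you have already hand-counted, then lock the settings. Nuclear markers segment best.

That should allow roughly 24 to 36 explants per batch, and you can bank fixed, frozen tissue to process together. Screen all twenty supplements at one dose with four explants each, spread across animals and batches, including a positive control such as DAPT in developing retina. With controls, that is about four batches. Average three or four sections per explant, report double-positive cells per retinal length and as a fraction of EdU cells, and confirm the best few in fresh tissue, counted blind.

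If sectioning still limits you, papain dissociation and flow cytometry is faster, though you lose laminar position. Dissociated cells can also go onto slides for your scanner. Use qPCR as a prescreen only if it first reproduces your counts across known positive and negative treatments.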